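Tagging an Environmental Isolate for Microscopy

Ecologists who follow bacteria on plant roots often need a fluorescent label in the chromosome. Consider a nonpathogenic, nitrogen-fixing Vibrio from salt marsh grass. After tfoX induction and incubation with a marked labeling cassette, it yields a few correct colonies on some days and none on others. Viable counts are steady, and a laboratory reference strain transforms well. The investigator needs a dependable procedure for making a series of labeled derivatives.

The customary remedy is to delete dns, which encodes a nuclease that degrades donor DNA. This demands a chromosomal edit in a strain that is hard to edit, and it assumes that the uptake machinery is present. That machinery needs QstR as well as TfoX. Because qstR often depends on quorum sensing, whose wiring varies even within a species, tfoX induction can leave cells poorly competent.

The most useful first move is therefore a plasmid swap. Place qstR downstream of tfoX in one inducible operon. Genes from another Vibrio can serve, but retain both, since qstR alone accomplishes little. Transform replicate cultures carrying empty vector, tfoX or tfoX-qstR, each with 300 ng of donor bearing strain-matched 3 kb arms. Treat the reference strain likewise.

Divide resistant colonies by viable cells and compare the results on a log scale. Record a blank plate as below the detection limit, which is one divided by the viable cells screened. A large gain suggests that QstR was limiting. Occasional genuine colonies make the marsh isolate a good candidate, whereas the reference should change little and a strain that never transforms may stay negative.

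If the yield remains poor, examine a LuxR-responsive fluorescent reporter in dense culture. Dim cells may be locked in their low-density state despite intact regulator genes. Deleting luxO can relieve this even when added supernatant does not. Reserve the deletion for quorum-defective strains, and recheck growth and root colonization, because it affects many genes.

Next, compare competence transcripts with and without induction, since possessing the genes does not ensure their expression. Broad failure to induce favors another isolate. Normal induction makes Dns worth examining.

Either regulatory remedy may give a hundredfold gain, but the evidence is narrow and neither has been ranked against dns deletion, so rely on your own controls. Before introducing several changes together, measure co-transformation of an unselected edit.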